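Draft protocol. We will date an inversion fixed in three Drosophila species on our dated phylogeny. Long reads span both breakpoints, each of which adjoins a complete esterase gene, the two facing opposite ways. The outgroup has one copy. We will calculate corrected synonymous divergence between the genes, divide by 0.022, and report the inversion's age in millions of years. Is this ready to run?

Comments. Misassembly is the obvious fear, but reads crossing both junctions dispose of it. My concern is that one event is being timed by the traces of another. Such a clock includes any delay between them.

Here it starts when the esterase duplicated. An inversion breaking between older tandem copies moves and flips one, mimicking the duplication made by repair of staggered breaks, and so looks too old. The outgroup may have split off before either event. Such breaks are too common to dismiss by parsimony, and two complete genes invite suspicion. Revise as follows.

1. Bracket the inversion between the carriers' common ancestor and their split from the nearest noncarriers.
2. Align both breakpoints with the uninverted arrangement, looking for shared intergenic sequence and truncated genes.
3. Assign the divergence date to the inversion only if those signs of staggered breaks appear and it fits the bracket. Otherwise report the bracket, with divergence as an approximate maximum.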